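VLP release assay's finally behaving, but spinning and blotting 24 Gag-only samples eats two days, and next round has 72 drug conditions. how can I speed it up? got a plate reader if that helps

Move to 96-well plates and screen the medium by ELISA, which should get 72 conditions read in a day. Assuming it's HIV-1 Gag, choose a p24 kit that recognizes uncleaved Pr55, since some detect it poorly.

ELISA also counts soluble Gag, so keep pelleting any N-myristoyltransferase inhibitor samples. These drugs can raise total p24 while blocking particle release, probably because unassembled Gag still leaves the cells.

1. Test the kit on dilutions of unpelleted medium from samples you've already blotted, including one with reduced release, to check agreement and find the linear range.
2. Treat cells in 100 to 150 µL, with vehicle, no-Gag and inhibitor controls on every plate. Fill edge wells with PBS. Triplicates will take about four or five plates.
3. Spin plates at 500 g for five minutes, transfer the medium and add Triton X-100 to 0.5%, or the kit's lysis buffer, to expose Gag.
4. Lyse the cells and assay those too. Divide medium Gag by total Gag, correcting for volumes and dilutions, so lower expression doesn't look like blocked release.
5. Check LDH in medium set aside before adding detergent, because dying cells leak Gag.
6. Spin and blot your best hits in both directions, using detergent-free medium, since a rise could hide an assembly block.

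If ELISA is too expensive or misses Pr55, dot blot with your current antibody, using low-serum medium. For repeated screens, HiBiT-tagged Gag gives a readout in minutes if your reader does luminescence, though you'd need to validate the construct first. Both also count soluble Gag.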